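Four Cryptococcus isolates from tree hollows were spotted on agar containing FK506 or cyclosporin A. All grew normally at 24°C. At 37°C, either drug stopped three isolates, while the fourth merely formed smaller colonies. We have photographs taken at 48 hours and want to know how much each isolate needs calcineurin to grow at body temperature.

Growth under a drug reflects whatever calcineurin activity remains. That remainder depends on entry, efflux and binding partner supply, which can vary between isolates. Although their partners differ, both drugs can therefore fall short in the fourth isolate alone. Deletion leaves no activity, so, barring off-target toxicity:

loss from deletion ≥ loss from either drug.

Expect a larger defect from deleting the catalytic subunit, and measure it by comparing two independent mutants with their untreated parent at both temperatures. Repeat in shaken broth, because any advantage those mutants retain on agar may vanish there.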